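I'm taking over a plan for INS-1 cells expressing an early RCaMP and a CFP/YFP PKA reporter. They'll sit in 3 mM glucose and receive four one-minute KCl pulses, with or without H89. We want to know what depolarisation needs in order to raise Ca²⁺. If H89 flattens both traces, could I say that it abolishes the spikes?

"Abolishes" asks my measurement to distinguish little from none. A probe that half fills only at high concentrations scarcely notices changes at low ones, so an inhibitor can look more complete than it is.

With RCaMP's Kd near 1 μM, I might call reduced Ca²⁺ entry a total block. In MIN6 cells, KCl-evoked spikes can outlast the RCaMP response under H89, probably because of that weak binding. I can only suspect the same of INS-1.

To find out, I'll pair high-affinity YC-Nano50 with RCaMP in parallel dishes, dropping the PKA reporter to free the cyan and yellow channels. They'll get matching pulses with and without H89, maintained through washes. Both indicators must follow the drug-free pulses. Reversible YC-Nano50 rises at each treated pulse, above buffer-only changes, would mean that spikes persist. I'll write "no detectable spikes" only if it too is flat, and isn't saturated at rest.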